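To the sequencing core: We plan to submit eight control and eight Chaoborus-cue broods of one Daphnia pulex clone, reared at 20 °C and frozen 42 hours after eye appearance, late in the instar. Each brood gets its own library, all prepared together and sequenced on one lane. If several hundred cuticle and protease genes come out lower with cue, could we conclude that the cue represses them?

Reply: Most reviewers would ask about batch effects, but a single preparation and lane take care of that. I am more interested in your matching the animals by elapsed time just as they approach a developmental transition. Individuals never advance at quite the same pace, and where expression changes steeply, a small lead becomes a large difference. If one group holds more of the stragglers, that difference gets credited to the treatment.

Your transition is the molt. Should the cue broods be behind, genes that climb before molting will look repressed, and those that decline will look induced. You could obtain your whole list without the cue regulating any of it directly. Whether cue delays molting is unproven, but chance alone can tilt a set of sixteen broods.

So the conclusion would not yet follow. Precisely timed broods in one instar can separate into molt sub-stages that shape expression more than predator cue does. Read each brood's phase from its counts for chitin synthase 1 (kkv) and neverland1 (nvd1), both low after molting and high in premolt. Overlay these on a principal component plot of about 500 highly variable genes, define the sub-stages, and compare only within those where both treatments are replicated.

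For the remaining variation, take the first principal component of the two markers' variance-stabilized counts as a phase score, confirm that the treatments overlap, and run a likelihood-ratio test of `~ phase + treatment` against `~ phase`. Keep the cuticle and protease genes, since many respond to both molt and cue, and claim repression for those that stay lower after adjustment.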